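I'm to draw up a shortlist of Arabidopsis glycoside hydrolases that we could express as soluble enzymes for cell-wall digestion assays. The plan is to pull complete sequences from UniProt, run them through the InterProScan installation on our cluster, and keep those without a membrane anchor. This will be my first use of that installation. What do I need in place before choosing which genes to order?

Every input will be an exact UniProt match. With BACE-family proteases, that made the online service of about 2013 leave out terminal helices. Whether a local installation or plant enzymes share the problem is unknown, so a quick test is worthwhile before we spend money.

I'll submit human BACE1, P56817, twice: once untouched and once with a conservative single-residue change away from the ends and hydrophobic regions. I'm looking for a helix around 458–478.

If both copies have it, I'll use the cluster normally. If only the edited copy does, I'll run TMHMM and SignalP directly on my hydrolases and redo any earlier negatives. If neither does, I'll find out whether a transmembrane predictor ran, and run one myself. If I can't fit the test in, I'll go straight to direct prediction.

An N-terminal helix could be a signal peptide, so I'll read it alongside SignalP. A gene goes on the order once its whole protein has actually been scanned for helices and shows no anchor.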